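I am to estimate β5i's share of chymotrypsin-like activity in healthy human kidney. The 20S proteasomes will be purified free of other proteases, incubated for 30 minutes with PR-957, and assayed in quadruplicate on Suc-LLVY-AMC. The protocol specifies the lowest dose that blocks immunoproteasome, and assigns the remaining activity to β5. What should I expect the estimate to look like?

My first worry would be other enzymes cutting the substrate, but the purification deals with that.

What bothers me more is that a dose set on one target will sort everything in a mixture. Thresholds differ, and anything that needs a stronger push gets filed as unresponsive. Embryonic neurons grown on stripes of a guidance protein show this: a concentration that repels one population leaves another looking indifferent, probably through too little signalling, although that population gathers on stronger stripes.

My easy responder is immunoproteasome. But roughly 30–50% of kidney proteasomes are intermediates, and I would credit any of their surviving activity to β5. So I expect an underestimate, however closely my four wells agree. If a subtype supplied 30% of the activity and were only half blocked, I would miss 15 percentage points.

The subtype to watch is β1–β2–β5i, which needs more PR-957 than the other β5i forms. That is known only from engineered cells, and the reason is unsettled, so I must measure the shift myself. I will titrate all four subtypes and the kidney sample from 10 nM to 10 µM, matching enzyme concentration and pre-incubation. Then I will use a dose that fully blocks β1–β2–β5i while sparing standard proteasome.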